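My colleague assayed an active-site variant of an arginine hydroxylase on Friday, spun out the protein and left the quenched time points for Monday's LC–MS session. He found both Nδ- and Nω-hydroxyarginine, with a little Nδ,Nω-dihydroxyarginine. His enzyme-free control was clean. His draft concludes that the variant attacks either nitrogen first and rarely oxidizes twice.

The weekend could account for both conclusions. Dihydroxyarginine can revert to monohydroxy forms by itself, and his control never contained any. He should repeat the assay, inject promptly with an internal standard, and reinject the same protein-free supernatants after hours, a day and a week at room temperature, tracking the isomers separately. Whichever gains as dihydroxyarginine fades has a source besides the enzyme. Reversion rates are poorly known, so he should also test each isomer as substrate before assigning an order.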